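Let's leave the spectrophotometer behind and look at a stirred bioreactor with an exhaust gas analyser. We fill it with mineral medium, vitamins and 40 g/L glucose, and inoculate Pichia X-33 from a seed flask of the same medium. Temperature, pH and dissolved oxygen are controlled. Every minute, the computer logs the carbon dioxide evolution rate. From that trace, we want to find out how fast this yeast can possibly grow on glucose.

During balanced exponential growth, carbon dioxide output tracks biomass, so you plot its natural logarithm against time and read off µ. But what is setting that pace? The catalogue calls X-33 wild type, yet its His4 carries a C557G substitution, and it grows slowly when it has to make its own histidine. Your analyser may be measuring that handicap very precisely.

So put filter-sterilized histidine into the seed flask and the vessel. How much? Forty grams of glucose makes about twenty grams of cells, each needing 10–15 milligrams. That comes to 200–300 mg/L. The familiar flask dose of 40 mg/L could run out early.

Start at 300, and compare replicate runs at zero and 600. When doubling no longer steepens the slope, you have enough. I can't give you a reliable size for the penalty, so work it out as one minus the unsupplemented rate over the supplemented rate.

And if you want wild-type behaviour, inoculate Y-11430, also called CBS7435. Feeding histidine won't remove the seventy-plus other mutations that X-33 got from GS115.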